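A microbiologist extracting magnetic particles from bacteria would assume that more iron means a better yield. But unbroken cells follow the magnet too, probably bringing all their other iron along, so a poorer extraction can look like the winner.

A seaweed chemist likewise weighs whatever calcium precipitates from a mild extract and calls it alginate, the gelling polysaccharide. Other material comes down too, and only a composition analysis reveals how much. Both workers have named a total after one contributor.

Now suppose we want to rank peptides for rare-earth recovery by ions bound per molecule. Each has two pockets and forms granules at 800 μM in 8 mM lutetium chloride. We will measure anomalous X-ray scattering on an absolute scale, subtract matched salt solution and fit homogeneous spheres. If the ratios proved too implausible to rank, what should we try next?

Here the total is the resonant signal from every lutetium ion in a granule. Bound metal corresponds to the free particles or alginate, and accumulated salt is probably the stowaway. Subtracting the surrounding solution leaves it in, so binding can appear roughly ten times too high, and we might select the best salt trap.

We can attempt our separation in the model. Refit with a peptide–lutetium phase, a separate LuCl₃ phase and water, taking stoichiometry from the peptide phase only. That division isn't unique, so see how chi-squared changes with the ratio. Where it barely changes, rank by washed pellets, measuring metal by ICP-OES and peptide by ultraviolet absorbance.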